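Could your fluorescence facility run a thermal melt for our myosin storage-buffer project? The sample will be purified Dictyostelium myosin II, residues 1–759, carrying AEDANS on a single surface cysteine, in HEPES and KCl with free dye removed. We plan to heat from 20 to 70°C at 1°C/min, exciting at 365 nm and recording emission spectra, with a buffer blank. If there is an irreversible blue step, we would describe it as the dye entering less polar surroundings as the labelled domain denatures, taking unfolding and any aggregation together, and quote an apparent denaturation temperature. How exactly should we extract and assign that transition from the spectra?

AEDANS emits further to the blue in less polar or less mobile surroundings, so an exposed label could plausibly shift as the myosin motor domain unfolds and aggregates. Burial by neighbouring molecules would undermine a claim about unfolding alone, but the proposed description already includes aggregation. Free dye has been removed, and the thioether linkage should survive this ramp.

Heating could also make the sample cloudy. Scattered excitation stays near 365 nm and the water Raman band lies near 417 nm, both well short of the emission around 490 nm. Thermal quenching and modest bleaching mainly change brightness, to which spectral position is fairly insensitive. Excitation on the red side of the absorption band may alter the size of the shift, but is unlikely to create an irreversible step. The pH of HEPES falls smoothly with warming and is part of the buffer condition being tested. Nothing here argues against the melt.

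For extraction, subtract the blank and calculate the intensity-weighted mean wavelength over a fixed window, roughly 440 to 600 nm. Plot it against measured sample temperature and fit a sigmoid with sloping baselines on both sides, excluding any late spectra in which settling has removed most of the signal. Take the midpoint, with uncertainty from replicate melts. Because the brighter state contributes more to the mean, this is the midpoint of the optical change and need not mark exactly half the molecules denatured. A spectrum after cooling to 20°C establishes whether the shift persists.

The experiment can go ahead as planned, with good confidence in the interpretation. Assign a persistent blue step to the dye entering less polar surroundings during irreversible denaturation of the labelled motor domain, including any aggregation. Quote the midpoint as an apparent denaturation temperature at 1°C/min and the stated protein concentration, keeping both constant across buffers.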